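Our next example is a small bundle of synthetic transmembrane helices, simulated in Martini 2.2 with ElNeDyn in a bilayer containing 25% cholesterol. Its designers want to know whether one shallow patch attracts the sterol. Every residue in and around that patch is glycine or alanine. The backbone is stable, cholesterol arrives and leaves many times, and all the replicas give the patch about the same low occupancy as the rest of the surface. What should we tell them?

We should tell them that the model shows no preference for their patch.

Recall when we would hesitate over such an answer. An elastic network holds the backbone, which leaves a large side chain, such as a tyrosine, able to turn away from the core and into the lipid. That can reshape a binding site in every replica while the backbone looks perfect. Where such residues border a site, we compare their orientations with the atomistic structure and restrain any that flip artificially for the whole run.

Now look at what this patch is made of. Glycine and alanine have no separate side-chain bead in Martini 2.2, and there is nothing larger nearby. Nothing here can swing out, so there is nothing to restrain.

We therefore do the ordinary analysis. Discard equilibration, count the fraction of frames with cholesterol in contact with the patch, and average over replicas. Give the spread, and compare with similarly sized patches at the same membrane depth using the same cutoff. Then report weak binding as the model's prediction.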